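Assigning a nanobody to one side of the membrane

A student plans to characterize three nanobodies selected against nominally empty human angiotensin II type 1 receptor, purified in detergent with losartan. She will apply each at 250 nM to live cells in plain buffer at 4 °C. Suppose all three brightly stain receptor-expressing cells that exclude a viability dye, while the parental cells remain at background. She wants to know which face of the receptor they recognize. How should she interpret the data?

These data support the ordinary reading, which is that all three nanobodies bind the extracellular face.

Caution is needed when a clone from such a selection fails to stain. Some extracellular binders require a particular antagonist, so a negative clone should be retested with the purification ligand, other antagonists and the agonist before it is assigned or discarded. The student's clones already stain in plain buffer. None needs a drug to give a signal, and there is no negative result to explain.

The assignment follows the usual steps.

First, restrict the analysis to single cells that exclude the viability dye. Damaged cells admit proteins and could expose the cytoplasmic surface of the receptor. An intact plasma membrane keeps a nanobody outside, and staining in the cold limits uptake by endocytosis.

Second, compare each clone on expressing and parental cells at the same concentration and instrument settings. A nanobody that merely sticks to membranes, or recognizes an unrelated surface protein, should stain both. Background signal on the parental cells ties the staining to the receptor.

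Third, inspect a control containing the detection reagent without nanobody, to confirm that the fluorescence depends on the clone. If the receptor carries an independently detectable tag, gate on that tag and check that nanobody signal rises with expression.

Fourth, combine these observations. The nanobody had access only to the outside of the cell, and it bound only when the receptor was present. Its epitope is therefore exposed on the extracellular side.

Finally, titrate each clone in the same buffer if a working concentration or an apparent affinity is needed. Brightness at a single concentration is a poor basis for ranking affinities. Whether a drug strengthens or blocks binding is a separate question, and its answer would not alter the assignment.

The student should record all three clones as extracellular binders and proceed, without screening additional ligands for this purpose.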